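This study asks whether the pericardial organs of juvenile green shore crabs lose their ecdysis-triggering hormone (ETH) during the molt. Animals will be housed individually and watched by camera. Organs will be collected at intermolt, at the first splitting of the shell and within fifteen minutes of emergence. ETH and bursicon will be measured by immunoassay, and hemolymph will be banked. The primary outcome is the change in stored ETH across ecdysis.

Eligibility will be decided under the microscope before any organ is extracted. An organ qualifies only if its anterior and posterior bars, beside the branchiocardiac veins, are intact. Assay values will play no part in exclusion. We will tabulate exclusions by stage and give amounts per single organ.

This rule takes priority because the bars carry most of the ETH, and molting makes the tissue almost invisible and very delicate. Incomplete removal can by itself resemble a fall of about 95%. Bursicon extends through the ventral trunks as well, so it can remain normal in an organ stripped of its ETH-rich parts.

Two supporting checks will characterize this error. Whole-mount double immunolabeling will map both peptides in juveniles, and bursicon will be refused as a dissection control unless the distributions coincide. Complete intermolt organs will also be compared with intermolt organs whose bars have been cut away. Should trimming match the difference between stages, no unscored material will count as evidence of depletion.

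The primary estimate will be 1 − (mean ETH after emergence / mean ETH at shell splitting), calculated from eligible organs and reported with a confidence interval. Additional organs will be stained to distinguish emptied terminals from missing ones. Whether stores truly decline is unsettled, so we assume no direction.

Secretion will be assessed separately in hemolymph drawn at closely spaced stages, including just before emergence finishes and two hours afterward. Immunoreactivity must co-elute with synthetic ETH on HPLC to exclude nonspecific signal. Peak concentration in nM multiplied by hemolymph volume in ml will give circulating pmol. Because clearance is omitted, this will test only whether stores could supply the peak.

If intact organs cannot be verified at either stage, we will report recovered amounts, name stage-dependent tissue loss as a possible explanation, and withhold any percentage for depletion or release.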